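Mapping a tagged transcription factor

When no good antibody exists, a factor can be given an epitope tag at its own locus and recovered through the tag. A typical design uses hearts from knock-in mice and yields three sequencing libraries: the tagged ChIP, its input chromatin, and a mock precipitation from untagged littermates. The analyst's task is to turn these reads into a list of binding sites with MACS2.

Most analysts begin by passing the input to `-c` and accepting the output as corrected. Yet a control does more than filter. It replaces the ChIP's surrounding 10 kb as the source of local background, and where it underestimates that background, it lowers the bar. Weak calls can then outnumber the strong ones.

Make three runs instead, using input, mock, and no control. Give all three `-q 0.05`, the same genome size, and the measured insert length through `--nomodel --extsize`. Exclude blacklisted regions and compare the lists. A severalfold increase with either control deserves suspicion.

Next, assess shared and run-specific peaks separately, measuring summit height against flanking ChIP signal and motif frequency against matched random regions. A control earns its place by removing artifacts or revealing distinct, motif-rich sites. If both mainly add featureless calls, take the uncontrolled list and delete sites with clear pileups in the controls.

The effect has been documented only narrowly, so test each dataset. Good input remains important for broad histone marks and amplified genomes.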